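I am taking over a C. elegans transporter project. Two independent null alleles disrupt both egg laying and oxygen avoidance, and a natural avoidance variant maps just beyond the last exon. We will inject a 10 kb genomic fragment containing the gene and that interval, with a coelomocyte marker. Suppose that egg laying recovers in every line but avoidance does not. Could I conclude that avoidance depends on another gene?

That would assume a piece is complete because it holds the one site known to vary. Mapping cannot list the invariant sequences on which a function also depends, and different tissues may depend on different ones. Restored egg laying would show that my fragment makes working protein somewhere. The oxygen circuit might still lack it, and I would go hunting for a second gene needlessly.

I could conclude only that this fragment is insufficient for avoidance. The DNA needed for rescue can extend far outside a mapped interval, probably because enhancers are scattered or short transgenes get silenced.

I will therefore start with overlapping fosmids, about 10 ng/µL each, covering 25–40 kb on either side, although that range comes from just one locus. Beside them go single fosmids, the short fragment and marker alone, at least three lines each, with both phenotypes scored separately. If avoidance returns only with the full span, I will narrow it from both ends.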